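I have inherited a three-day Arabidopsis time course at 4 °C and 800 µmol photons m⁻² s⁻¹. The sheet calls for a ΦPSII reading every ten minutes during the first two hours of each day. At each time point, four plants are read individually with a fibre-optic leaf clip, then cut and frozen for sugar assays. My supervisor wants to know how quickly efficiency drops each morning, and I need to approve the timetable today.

I should keep the ten-minute spacing and calculate ΦPSII = (Fm′ − F′)/Fm′ as usual. I would start at hourly readings if the same chilled plants were receiving saturating pulses for days, because repeated pulsing can inhibit them and resemble cold injury. Here, though, each plant is read once and goes straight into the freezer, and the clip confines the flash to that plant. No reading can carry damage from an earlier one. I will approve the sheet and plot the mean of each set of four against time.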